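A vesicle maker naturally assumes that lipids come out in the ratio that went in. Yet fusing vesicles in droplets and releasing them depletes certain lipids, possibly into the surrounding oil, and leaves a more negatively charged product.

A crab physiologist likewise trusts a dissection when a reference peptide holds steady. But the reference runs throughout the organ, whereas one molting hormone occupies fragile patches whose loss resembles secretion. Both workers have unknowingly selected among the things they meant to collect.

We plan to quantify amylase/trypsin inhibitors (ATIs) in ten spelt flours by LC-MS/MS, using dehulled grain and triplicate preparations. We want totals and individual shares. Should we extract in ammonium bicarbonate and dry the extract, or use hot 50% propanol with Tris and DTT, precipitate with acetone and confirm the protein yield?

Both routes abandon some material, which distorts a mixture whenever its members are retained unequally. ATI proportions could drift as lipid ratios do, while protein yield, like the reference peptide, gives no warning. Totals would fall and well-recovered inhibitors would look too prominent.

In common wheat, bicarbonate can give the higher total because the propanol route under-recovers 0.19, 0.53 and WASI, at a step still unidentified. Agreement between labs is incomplete, so treat bicarbonate as the provisional choice for spelt.

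1. Extract 50 mg twice with 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, for 30 minutes at room temperature.
2. Pool, vacuum-dry and redissolve in 1:1 Tris (pH 8.5) and 1-propanol.
3. Add labelled peptides, reduce, alkylate, dry and digest overnight.
4. Run representative flours by the propanol route too, and compare each ATI before committing.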